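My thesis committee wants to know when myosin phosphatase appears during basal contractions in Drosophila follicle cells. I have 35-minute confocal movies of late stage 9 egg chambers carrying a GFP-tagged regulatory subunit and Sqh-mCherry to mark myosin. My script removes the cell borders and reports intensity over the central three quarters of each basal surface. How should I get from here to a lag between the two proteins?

Shrink your measurement region first. Phosphatase moves toward the myosin patch while its basal total stays almost constant, so your broad mask could cancel around nine tenths of the oscillation.

Using time-averaged myosin alone, fit a small square inside the brightest medial patch and hold it fixed relative to the cell. Correct bleaching, then find the peak of corr[myosin(t), phosphatase(t + τ)]. Positive τ means phosphatase trails. Repeat with the entire basal outline. Oscillation in the square alongside a flat cell mean supports redistribution, and the square supplies your lag.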